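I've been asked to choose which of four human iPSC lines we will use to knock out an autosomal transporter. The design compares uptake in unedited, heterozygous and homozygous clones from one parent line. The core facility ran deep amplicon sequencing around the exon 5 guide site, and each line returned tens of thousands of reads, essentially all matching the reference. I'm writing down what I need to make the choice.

All those reads could come from one chromosome. If the other has lost a primer site through an old deletion, extra depth will never reveal it. My unedited control might then have only one working copy, and a single edit would look homozygous. I need a count before choosing, so I'll order validated droplet PCR for exon 5 against a stable, single-copy autosomal locus. A ratio around 1 qualifies a line, whereas 0.5 disqualifies it. I'll repeat this on apparently homozygous clones, and investigate any clone that amplifies only the reference as possibly missing both copies.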